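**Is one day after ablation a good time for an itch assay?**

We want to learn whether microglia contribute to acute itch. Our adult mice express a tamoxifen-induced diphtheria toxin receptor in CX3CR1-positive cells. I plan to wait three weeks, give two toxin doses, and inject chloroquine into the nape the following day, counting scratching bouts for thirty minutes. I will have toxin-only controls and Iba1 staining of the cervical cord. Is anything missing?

You need to look at the ganglia and skin, and you should provisionally move the assay to day 3 after the last dose. In these mice, toxin can deplete dorsal root ganglion macrophages even after a three-week wait. Itch signals pass through sensory ganglia too, so reduced scratching on day 1 could have a peripheral source that cord sections would miss.

The loss is known from pain work on lumbar ganglia, where numbers can be near normal by day 3 while spinal microglia remain largely absent. Treat it as a risk for cervical ganglia and itch. Restored numbers do not prove restored function, and the delay has no established effect on behaviour.

Run a pilot covering days 1 to 3 with your toxin-only controls. Stain cervical dorsal horn and the matching ganglia for Iba1, and nape skin for F4/80, adding later days if recovery is slow. Collect the same tissues from every mouse you score.

Keep day 1 only if microglia alone are depleted throughout. Otherwise choose a day with normal peripheral counts and low microglia, and if none exists, attribute any change in scratching to the losses together.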